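Two groups that differ soon after a treatment may look identical later, because one catches up or the other slips back.

Catching up occurs when an introduced enzyme cuts ribosomal DNA in human cells. At first, mainly cells that are copying or have copied their DNA trim the broken ends. By six hours the others can do so too, possibly because cutting continues, and the dependence on cell cycle stage is hidden.

Slipping back occurs in inflamed mouse skin. The drug tempol lowers a marker of oxidative damage within thirty minutes, but a day later the marker has rebounded, perhaps through fresh damage after the drug clears. An active drug appears inert.

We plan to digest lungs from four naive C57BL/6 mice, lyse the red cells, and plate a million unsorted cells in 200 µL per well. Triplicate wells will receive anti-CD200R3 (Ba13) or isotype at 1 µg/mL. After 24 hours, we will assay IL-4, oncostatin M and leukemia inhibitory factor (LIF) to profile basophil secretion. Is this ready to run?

The plan allows one look, a full day after stimulation, which gives treated and control wells time to converge.

- **The starting event** is antibody addition, like DNA cutting or drug injection.
- **The contrast** is stimulated versus isotype, like stage versus stage or drug versus vehicle.
- **The perishable result** is extra LIF, which can be present at 3 hours and absent at 24.

Even with a working stimulus, then, LIF could be wrongly scored as uninducible. The pattern is shared, but the mechanism here is unknown.

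Unlike in the other cases, earlier sampling may not be enough. Despite basophil Cd200r3 expression, this dose of Ba13 can fail to induce any of the three at either time, whereas anti-FcεRIα (MAR-1) can induce all three in unprimed cells.

Switch to MAR-1 at 1 µg/mL, with matched isotype and unstimulated wells, and collect at 3 hours, which also lowers background. Because laboratories disagree, compare both antibodies at both times on the first plate, using IL-4 above isotype to confirm activation.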